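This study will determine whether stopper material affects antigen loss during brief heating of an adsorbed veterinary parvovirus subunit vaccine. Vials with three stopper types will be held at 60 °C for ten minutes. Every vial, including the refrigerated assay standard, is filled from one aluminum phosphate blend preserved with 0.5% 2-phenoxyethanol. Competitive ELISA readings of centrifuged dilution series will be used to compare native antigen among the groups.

One standard will serve all groups. Separate references are needed when an additive such as thimerosal carries onto the coated plate and gives samples a different maximum signal or slope from the standard. Here everything comes from one blend, so no such mismatch exists.

We will fit a four-parameter logistic to the standard, hold its asymptotes and slope constant across samples, and report retention as 100 × standard EC50/sample EC50, where EC50 is the midpoint concentration. Stoppers will be compared within one run, after confirming that samples fit the shared shape.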